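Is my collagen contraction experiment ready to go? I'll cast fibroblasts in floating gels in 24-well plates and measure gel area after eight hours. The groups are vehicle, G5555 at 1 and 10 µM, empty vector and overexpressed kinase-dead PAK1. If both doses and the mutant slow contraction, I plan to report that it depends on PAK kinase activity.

Best answer: Look at what your test groups have in common: each contains plenty of catalytically idle protein. When catalysis normally helps a protein let go of its partners, the idle form can build up in complexes and send signals that its absence never would.

That is the working model for PAK in fibroblasts, where inhibition can provoke excess PI3K signalling and rearrange actin. Both your doses induce cortactin rings similarly, and kinase-dead PAK induces them too. If this remodelling weakens pulling, all three groups could point to a kinase requirement that isn't there. The effect on contraction is unknown, and not every lab sees excess signalling.

Your controls could thus agree through one on-target gain of function, so add two things. At your assay's doses and timing, measure phospho-AKT against total AKT, measure spreading, and score rings in at least 100 cells per replicate. Then, whichever way phospho-AKT moves, compare gels given vehicle, G5555, the PI3K inhibitor LY294002 at 10 µM, and both. Confirm that the combination suppresses any excess signal while PAK remains inhibited.

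If LY294002 alone stops contraction, this test can't decide the matter. Otherwise, claim support for a catalytic role only if G5555 still impairs contraction relative to LY294002 alone.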